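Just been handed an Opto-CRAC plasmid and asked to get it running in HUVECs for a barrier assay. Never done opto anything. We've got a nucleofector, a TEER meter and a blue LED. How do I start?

Start by showing that blue light raises calcium in your HUVECs, then move to TEER. Opto-CRAC is a light-switched STIM1 fragment that opens the cells' own Orai channels and needs no added cofactor. Check its fluorescent tag and make an endotoxin-free prep.

Nucleofect about 500,000 early-passage cells with 2 µg using the HUVEC programme. Keep them dark, handle under red light, and test at 24 hours. Use a red calcium dye, or far-red if the tag is mCherry, because Fluo-4 and Fura-2 excitation activates the switch. Try 470 nm at 1 to 5 mW/cm², measured at the cells, for a minute. Calcium should rise in tagged cells and recover within minutes. Pretreatment with 10 µM BTP2 should block it. If bright cells respond less than dim ones, they may have too much actuator for their Orai, so use less DNA or coexpress Orai1.

For TEER, seed freshly nucleofected cells on fibronectin-coated 6.5 mm, 0.4 µm inserts at about 100,000 each. Once resistance plateaus, usually in two to three days, try 30 seconds on, 30 off for 30 minutes. Include a blank insert, dark transfected cells, illuminated mock cells and 1 U/ml thrombin as a positive control. Keep everything at 37°C, since temperature shifts TEER.

If fewer than about half the cells express, or the monolayer won't seal, switch to lentivirus. HUVEC resistance is low, so if even thrombin barely registers, use ECIS or fluorescent dextran flux.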